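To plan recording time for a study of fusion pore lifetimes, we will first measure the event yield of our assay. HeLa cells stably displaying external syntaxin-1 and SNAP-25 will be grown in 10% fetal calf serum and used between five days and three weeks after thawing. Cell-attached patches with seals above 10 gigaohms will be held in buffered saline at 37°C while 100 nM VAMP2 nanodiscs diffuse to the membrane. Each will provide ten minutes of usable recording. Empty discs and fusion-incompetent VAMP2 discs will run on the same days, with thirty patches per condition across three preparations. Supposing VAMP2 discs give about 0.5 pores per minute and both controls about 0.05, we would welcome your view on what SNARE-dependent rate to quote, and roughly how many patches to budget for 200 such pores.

Thirty patches at ten usable minutes each give 300 minutes per condition, so your rates correspond to about 150 pores with VAMP2 discs and 15 with each control. The difference is 0.45 pores per minute, with a standard error of roughly 0.04 from counting alone. Variation between patches will widen that.

Subtraction assumes that the controls capture the background present with active discs. It could mislead if disc protein or docking caused leaks that empty discs miss. However, the fusion-incompetent discs give the same low rate as the empty ones, which argues against that, and even a background twice as high as measured would only lower the net rate to 0.40.

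Yield could also drift with surface SNARE expression over the time after thawing. With a stable line used within a short, defined window, there is little reason to expect a large change, and a pilot run under the same conditions already includes that variation.

I would quote about 0.45 SNARE-dependent pores per minute per patch, alongside the total of 0.5 and background of 0.05. That is 4.5 per patch, so budget about 45 usable VAMP2 patches, or 7.5 hours of recording, for an expected 200. Because 45 reaches the target only about half the time, 50 to 55 gives a sensible margin, with controls and failed seals additional. The 45 patches should yield about 225 events in total, of which roughly one in ten will be background. You cannot identify those individually, so use the control lifetimes to gauge their contribution to the distribution.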